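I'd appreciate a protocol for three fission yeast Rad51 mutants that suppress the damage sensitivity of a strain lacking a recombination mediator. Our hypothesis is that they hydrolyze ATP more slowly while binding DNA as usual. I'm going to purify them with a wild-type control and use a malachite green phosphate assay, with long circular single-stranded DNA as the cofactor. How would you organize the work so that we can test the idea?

Settle the DNA-to-protein ratio first, starting from 3 nucleotides per protomer. With 2 μM human RAD51 in 1 mM magnesium, an abundance of long circular ssDNA lowers the wild-type rate and can mask a variant's almost twofold reduction in turnover. Your yeast protein may behave differently, but similar masking would lead you to discard a correct hypothesis.

First, set up each protein at 2 μM with 1 mM ATP and DNA at 0, 3, 6, 12 and 60 μM nucleotides. These correspond to 0, 1.5, 3, 6 and 30 per protomer. Balance the tubes so that all receive the same small volume of DNA storage buffer, and measure initial rates. Add higher points if activity has not stopped increasing or you expect to use more DNA later.

Second, inspect each mutant's curve against the control. If wild type turns downward or the two draw closer, use the concentration where wild type is most active. A wild-type plateau with a steady gap permits excess DNA for that mutant, within the span you covered.

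Third, vary ATP at the chosen ratio and fit v = Vmax[ATP]/(Km + [ATP]). Dividing Vmax by 2 μM gives turnover.

Fourth, run gel shifts with increasing protein. When a slow mutant peaks alongside wild type and more DNA never brings it up to the wild-type maximum, poor binding is an unlikely reason for its rate. Still, the peak may be set by stoichiometry, leaving a modest affinity change undetected. Compare the protein concentrations at which complexes appear. Distance is misleading, as a human variant with extra negative surface charge coats DNA while scarcely displacing the band.

Fifth, give strand exchange its own assay, since slower hydrolysis need not impair it.

Pursue your hypothesis for those mutants that are slower at the ratio you selected and need about as much protein as wild type to form complexes.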